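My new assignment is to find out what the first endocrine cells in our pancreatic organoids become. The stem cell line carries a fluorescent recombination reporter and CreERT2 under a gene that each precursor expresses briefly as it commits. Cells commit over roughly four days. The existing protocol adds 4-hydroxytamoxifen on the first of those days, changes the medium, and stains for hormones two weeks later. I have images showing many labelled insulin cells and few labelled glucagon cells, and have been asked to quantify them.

Counting these would tempt me to say that the first precursors mostly make insulin cells. But a cell's chance of labelling depends on its Cre supply as well as its drug exposure. If early precursors express the driver weakly, and drug lingers in the cells or matrix, later precursors with more Cre could dominate. I do not know whether that happens in this line, so my plan has to test it.

First, I will fix organoids on each commitment day after identical drug exposure, stain them in one batch for the oestrogen receptor domain, and measure nuclear intensity at fixed settings. Rising intensity would warn of late bias, although only by correlation. Flat or falling intensity would make it less likely.

Second, I will define the working window. Nuclear Cre and PCR across the recombined reporter will show when it opens. Pulsing and washing before the driver appears will give a minimum for how long it stays open, judged against vehicle wells.

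Third, I will start cultures together and stage spare wells by morphology and markers, since equal age does not guarantee equal progress.

Fourth comes the experiment that answers the question. I will delay the pulse in half-day steps across parallel wells and harvest them all once both cell types have formed. For each hormone, I will divide labelled positive cells by all positive cells, comparing types within each organoid. The type that loses label first passed through the driver-expressing state first. That could be the glucagon cells, whose poor labelling so far may reflect inefficient recombination.

Finally, if we need to isolate the early cohort, I will seek a driver absent from the later lineage and verify exclusion in mature organoids. I will not count on an earlier or smaller pulse, which might just give fewer labelled cells of the same mixed origin.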